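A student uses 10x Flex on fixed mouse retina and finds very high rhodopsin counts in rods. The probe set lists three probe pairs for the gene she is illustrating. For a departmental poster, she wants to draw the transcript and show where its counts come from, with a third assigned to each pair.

Flex counts arise when probe pairs bind RNA, are ligated and sequenced, and are summed by gene.

*Do high totals justify equal thirds?* No. Even on abundant transcripts, probes can differ over a hundredfold, leaving one with nearly every count.

*What should she draw?* She should compute each probe's mean across real cells, including zeros, and show it divided by the sum of the three means.

*How might she allow for imbalance when comparing genes?* She could discard probes under a fifth of their gene's best and average the remainder, checking this unproven adjustment against ordinary sums.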